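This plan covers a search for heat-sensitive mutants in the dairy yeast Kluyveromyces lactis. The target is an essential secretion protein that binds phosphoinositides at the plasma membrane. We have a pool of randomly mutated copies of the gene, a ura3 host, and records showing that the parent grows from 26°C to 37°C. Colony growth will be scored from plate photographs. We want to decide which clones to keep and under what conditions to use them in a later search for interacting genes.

The main scoring rule is to retain any clone that grows at 26°C and fails at any warmer temperature, regardless of its growth on hotter plates.

A comparison of 26°C with 37°C alone assumes that defects worsen steadily. However, some full-length Saccharomyces boi1 mutants fail at 35°C and recover at 37°C, possibly because heat raises PI(4,5)P2 and compensates for weak lipid binding. Going hotter cannot be relied on to find such clones. This behavior is documented for one gene in one background, so our intermediate plates serve as inexpensive insurance.

1. We will delete the chromosomal gene and any redundant paralog under cover of a wild-type URA3 plasmid. The library will go on a K. lactis centromeric vector, and the cover will be removed on 5-FOA at 26°C. The boi1 alleles were obtainable by plasmid shuffling but not by integration, perhaps owing to slightly higher expression.
2. We will replicate colonies at 26°C, 33°C, 35°C and 37°C, record actual shelf temperatures, and score after two days. Hits are likely to be rare, so we will plate upward of ten thousand colonies.
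3. Every candidate will be serially diluted beside the parent at all four temperatures. Its restrictive temperature will be the one giving the clearest failure while the parent grows well. A clone that fails only at 35°C will be assigned 35°C.
4. We will confirm rescue by the wild-type gene, sequence each allele, and rebuild its mutations on the same vector.
5. Any tagging, truncation or change of vector will trigger a new profile, because the same substitution can behave differently in another construct.
6. Suppressors will be selected at the assigned temperature with an empty-vector control in every batch. If that control grows, we will reject the batch and check the incubator, since upward drift could imitate suppression.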